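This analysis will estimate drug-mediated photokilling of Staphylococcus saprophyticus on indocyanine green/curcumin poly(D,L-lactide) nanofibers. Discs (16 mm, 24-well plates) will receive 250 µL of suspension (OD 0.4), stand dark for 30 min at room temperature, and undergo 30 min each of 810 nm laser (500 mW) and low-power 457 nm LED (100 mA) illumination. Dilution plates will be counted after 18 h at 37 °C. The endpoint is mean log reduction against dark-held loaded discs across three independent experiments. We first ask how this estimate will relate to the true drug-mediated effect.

Dark-held loaded discs share the polymer, suspension, bacterial adhesion and dark toxicity of the drugs, so those effects largely cancel. What remains is everything illumination does, including anything it would do without the dyes.

Direct killing by light is the first possibility. Water, polylactide and clear plastic absorb very little at 810 nm, and a liquid layer just over a millimetre deep takes up well under 1% of the beam. Blue light can excite bacterial porphyrins and flavins, but 457 nm is much less effective than 405 nm, and substantial killing generally needs roughly hundreds of joules per square centimetre. A low-power LED probably delivers a few to a few tens, making the likely contribution a small fraction of a log.

Indocyanine green also turns light into heat. The laser supplies 900 J, so the small volume could warm considerably, softening the fibers, releasing curcumin and injuring cells. That heating depends on the dye, however, so it belongs within drug-mediated photokilling. It would mislead only if the result were attributed entirely to reactive oxygen species.

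Warming can also evaporate part of the 250 µL, concentrating survivors relative to the dark wells. Even losing half the volume would understate killing by only 0.3 log. Complete drying would matter more, but would be obvious, and covering the wells and restoring the volume before sampling deals with the problem.

The estimate should therefore lie close to the true drug-mediated photokilling, probably within a few tenths of a log as a rough allowance, which matters little for a reduction of several logs. It represents the combined photothermal and photodynamic effect of the loaded fibers and excludes their dark toxicity. An illuminated unloaded disc would confirm the small light-only contribution, but is unlikely to change the conclusion.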